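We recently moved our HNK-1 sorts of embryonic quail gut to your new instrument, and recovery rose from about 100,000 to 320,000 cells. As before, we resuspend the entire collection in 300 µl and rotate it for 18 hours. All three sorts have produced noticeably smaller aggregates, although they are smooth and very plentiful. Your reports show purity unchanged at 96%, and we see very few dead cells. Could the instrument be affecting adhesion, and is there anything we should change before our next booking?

The instrument is unlikely to be harming adhesion, and the better recovery is the more probable explanation. Because you still resuspend everything in 300 µl, your concentration has risen from about 0.33 to 1.07 million cells per ml. With these cells, aggregate size tends to hold steady up to roughly 0.5 million per ml and then fall, while numbers rise steeply. This may be because many clusters form at once, use up the free cells and then fuse poorly. Smooth, plentiful aggregates with little death suggest that the cells adhere well.

At your next booking, count the viable cells after collection, since sorter counts can overstate recovery, and set up about 100,000 per 300 µl. A typical sort should now give you three cultures. Use separate vessels of the usual type, because increasing the volume in one would also change the mixing, and keep the same speed and 18 hours.

To confirm the cause, divide one sort into a culture of 100,000 cells and another with the remaining 220,000 or so, both in 300 µl. Measure about 50 aggregates from each, expecting a milder difference than with the full 320,000. If the first returns to your usual size and the denser one gives smaller aggregates, no instrument changes are needed.

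If both remain small, check for sheath fluid carryover, as more sorted droplets bring more fluid, which can dilute the calcium that cadherins need. Collect into serum-containing medium, spin at about 300 g for five minutes, and resuspend in fresh culture medium.

Should that fail, ask us to compare the nozzle and pressure with your old settings, since sorting can stress cells without killing them. We can then sort part of a sample more gently, for example with a 100 µm nozzle at about 20 psi or a larger one at lower pressure, for you to compare at matched concentration.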